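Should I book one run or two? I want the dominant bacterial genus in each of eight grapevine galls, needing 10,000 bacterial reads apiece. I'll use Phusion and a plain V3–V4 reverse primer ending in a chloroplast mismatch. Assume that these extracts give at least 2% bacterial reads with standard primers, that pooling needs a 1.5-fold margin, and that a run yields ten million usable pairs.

Your host filter is a planted mistake, and your enzyme fixes mistakes. Phusion can remove that last base and amplify chloroplast again, although not every lab sees this. When a budget depends on suppression, one should use Taq or a phosphorothioate bond between the primer's last two bases, and verify it in a pilot.

To change your booking, however, the returning chloroplast would have to push you below your target. Complete editing would simply put you back near standard-primer performance. At 2%, you get 200,000 bacterial reads, and at 15,000 per gall including the margin, that covers thirteen galls. Your eight fit either way, so book one run and proceed as planned.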